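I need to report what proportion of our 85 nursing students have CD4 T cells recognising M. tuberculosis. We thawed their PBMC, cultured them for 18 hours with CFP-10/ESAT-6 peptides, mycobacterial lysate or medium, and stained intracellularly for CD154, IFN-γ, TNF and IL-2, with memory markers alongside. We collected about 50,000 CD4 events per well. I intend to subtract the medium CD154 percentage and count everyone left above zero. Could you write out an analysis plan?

Base the count on cytokines, because CD154 alone could greatly inflate your proportion. Its overnight background can be high, and subtraction removes neither counting noise nor non-specific activation caused by stimulation. At your event count, a 0.5% background leaves 95% counting error of about ±0.09 percentage points on the difference. Even with no true response, roughly half of students could land above zero.

1. Inspect the raw frequency of each marker in the medium wells to see how much background you have.
2. Make a Boolean gate for CD4 cells expressing IFN-γ, TNF or IL-2. This is your primary readout. CD154 is informative on those cells, but tabulate cells expressing it alone separately.
3. Export positive and total CD4 counts for each student's peptide and medium wells. Leave lysate out of this decision, since BCG and environmental mycobacteria also prime responses to it.
4. Compare the paired counts with the Bayesian mixture model MIMOSA. Failing that, run a one-sided Fisher's exact test on each student's positive and negative counts, then apply Benjamini–Hochberg correction across students.
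5. Call a responder only when the false discovery rate is at most 0.01 and the peptide frequency is at least three times the medium frequency. Divide responders by evaluable students for your proportion.
6. Examine memory markers only in responders, because phenotype proportions are not corrected for background.
7. Run local donors with negative and positive interferon-gamma release assay (IGRA) results through the identical protocol, ideally including samples from before and after conversion. A useful readout should separate them, which medium wells cannot show.

That last check matters because the evidence against CD154 is thin and laboratories' findings are mixed. In your report, explain that the strict rule misses weak responses, perhaps around a third of recent converters. Describe CD154-only signals as unresolved, since some could be real IFN-γ-independent responses.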